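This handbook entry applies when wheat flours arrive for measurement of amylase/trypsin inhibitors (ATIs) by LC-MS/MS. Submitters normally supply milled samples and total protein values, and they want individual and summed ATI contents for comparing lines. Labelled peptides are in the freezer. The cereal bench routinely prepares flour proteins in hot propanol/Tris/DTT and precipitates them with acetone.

The targets here are salt-soluble and form only a few percent of flour protein. The routine preparation can therefore recover nearly all protein while under-recovering 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM types.

1. Extract 50 mg flour twice at room temperature, each time for 30 minutes in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. This choice matters most, because labelled peptides cannot correct for protein left behind.
2. Combine and vacuum-dry the supernatants, which avoids a precipitation step.
3. Redissolve in equal volumes of Tris (pH 8.5) and 1-propanol, adding labelled peptides to compensate for ion suppression. Reduce, alkylate, dry and digest overnight with trypsin.
4. Verify peptide specificity by hand, since 0.19 and 0.53 are nearly identical.
5. Multiply nanomoles in the whole extract by molecular mass in kDa and divide by milligrams of flour to obtain mg/g.
6. Compare each ATI in representative flours prepared both ways in replicate, because laboratories do not all find the same ranking.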